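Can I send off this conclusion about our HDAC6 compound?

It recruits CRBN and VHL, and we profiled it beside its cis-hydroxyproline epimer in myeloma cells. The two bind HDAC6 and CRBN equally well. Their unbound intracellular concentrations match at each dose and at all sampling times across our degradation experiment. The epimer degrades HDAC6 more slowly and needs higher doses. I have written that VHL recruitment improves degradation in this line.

Best answer: A rushed verdict of "unresolved, because it's an epimer comparison" would throw away a sound result. Your sentence is supported.

That objection belongs to cases where the two compounds might be present at different levels inside the cell. An epimer that builds up more than its parent can do extra work through CRBN, shrinking or erasing the apparent benefit of VHL. When exposure is unknown, people need to follow the parent in wild-type and VHL-null cells and compare CRBN occupancy before and after lysis.

You have already told us that the unbound concentrations inside the cells agree over the relevant doses and times. Binding to the target and the other ligase agrees too. Loss of VHL recruitment is thus the straightforward explanation for the weaker degradation, and you can use the analog comparison as intended.

Fit both datasets the same way, and report DC50, Dmax and degradation rate with their uncertainties. Put the concentration and binding data beside them, keep the claim specific to this myeloma line, and send it off.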